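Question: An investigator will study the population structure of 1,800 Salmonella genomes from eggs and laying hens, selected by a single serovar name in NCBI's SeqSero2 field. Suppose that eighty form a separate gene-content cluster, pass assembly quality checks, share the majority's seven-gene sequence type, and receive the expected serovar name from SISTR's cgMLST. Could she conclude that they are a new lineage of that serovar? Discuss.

Model answer: The group's identity rests on an imported prediction, supported by two measures of general relatedness. Neither measure examines the trait that defines the category. Methods of that sort can agree with each other while all missing a local difference, so their agreement adds little.

Serovars are defined by antigens. Seven-gene typing reads housekeeping genes, and the cgMLST label reports the nearest reference. The eighty could therefore belong to a known, antigenically different relative, and she would be announcing diversity that her serovar doesn't have. Their separation doesn't prove this either, since a serovar can comprise several unrelated lineages.

The essential fact is that a precomputed serovar may not survive repetition with the same tool. Disagreement can reach about 5%, mostly toward one serovar differing in phase 1 flagellin, which cgMLST can still label with the original name. The evidence is limited, and the reason for the disagreement is unknown.

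She should obtain her own SeqSero2, bettercallsal and SISTR antigen calls. She should then build a tree of any disputed locus, including undisputed isolates and references for the alternative serovar, and cluster the cgMLST profiles themselves. If local calls, tree and both clusterings point to the alternative, she should rename the eighty despite the cgMLST label. If only genome similarity supports renaming, they remain unresolved, and representatives should be tested with antisera where possible.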